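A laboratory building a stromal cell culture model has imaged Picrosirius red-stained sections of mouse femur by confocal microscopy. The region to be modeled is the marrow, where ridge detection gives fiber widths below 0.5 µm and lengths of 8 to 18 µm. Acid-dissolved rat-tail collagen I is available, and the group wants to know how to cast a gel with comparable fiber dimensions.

Cast an ordinary collagen gel at 37 °C. Neutralize the collagen on ice to pH 7.5, bring it to the working concentration in physiological buffer, and incubate it for one hour before adding medium.

Standard gels are a poor match when the target consists of long, thick bundles, as in perimysium, lung or the bone matrix itself. Those targets call for crowding with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, which enlarges fibers more effectively than gelation at 4 °C. Although these sections come from a femur, the measured compartment is marrow. Its fibers are under 0.5 µm wide and under 20 µm long, and uncrowded collagen already resembles such a network. Crowding or chilling would move the gel away from its target.

Confirm the match by confocal reflectance, using the ridge-detection analysis applied to the sections. Widths this small approach the optical resolution limit, so compare lengths as well. Assess density and alignment separately if the model depends on them.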